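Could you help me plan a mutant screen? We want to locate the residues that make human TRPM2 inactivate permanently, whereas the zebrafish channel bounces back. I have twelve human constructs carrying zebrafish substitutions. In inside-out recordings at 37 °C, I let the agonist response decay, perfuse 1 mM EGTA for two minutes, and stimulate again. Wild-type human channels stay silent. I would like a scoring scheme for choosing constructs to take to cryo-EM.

First revisit the word "permanently". Your perfusate leaves roughly 1 nM Ca²⁺, which apparently keeps human channels locked in a very high-affinity inactivated state. A hit could simply bind Ca²⁺ more weakly, and you would mistake that for a newly reversible gate.

1. Add a second wash that reaches low picomolar Ca²⁺: 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, pH 7.1. Leave out Mg²⁺, which occupies CDTA, and ADP ribose, which slows recovery. Supplement all baths with 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

2. Give each inactivated patch EGTA and then CDTA for matching periods, testing each with a 1–2 s agonist pulse.

3. Establish this on wild type first, because its partial recovery in CDTA rests on qualitative evidence. Use zebrafish as the positive control.

4. Score the constructs as recovering in EGTA, only in CDTA, or in neither. Prioritize the first group, but measure time constants and plateaus in both washes before assigning a mechanism. Either weaker Ca²⁺ binding or faster intrinsic recovery could produce a hit.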